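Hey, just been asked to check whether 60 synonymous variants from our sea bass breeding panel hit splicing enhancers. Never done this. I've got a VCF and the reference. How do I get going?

I'd extract the exon sequence around each variant, score the reference and alternative alleles for enhancer activity, and rank the differences. With 60 variants, that's about a day's work.

First get the GTF annotation for the exact assembly your VCF was called against, and check the reference alleles with bcftools norm. Run SnpEff or Ensembl VEP to confirm that each variant is synonymous and identify its transcript. Flag any within three bases of an exon boundary separately, as they may affect the splice site itself.

Next, use pyfaidx or bedtools to extract five bases either side of each variant, staying within the exon, and make both allele versions. Reverse complement those from minus-strand genes, which is the easiest step to miss. Score the six overlapping hexamers using the published ESRseq table from Ke and colleagues (2011), then subtract the reference total from the alternative total. Large negative values suggest enhancer loss or silencer gain. If you'd rather avoid scripting, paste both versions with longer flanks into ESEfinder or HEXplorer.

Report the gene, distance to the nearest splice site and score change. These methods were built on human data and motif hits are common, so treat the results as candidates. Prioritise the five to ten where two methods agree, then compare exon inclusion between genotypes using existing RNA-seq or RT-PCR from a tissue expressing the gene.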